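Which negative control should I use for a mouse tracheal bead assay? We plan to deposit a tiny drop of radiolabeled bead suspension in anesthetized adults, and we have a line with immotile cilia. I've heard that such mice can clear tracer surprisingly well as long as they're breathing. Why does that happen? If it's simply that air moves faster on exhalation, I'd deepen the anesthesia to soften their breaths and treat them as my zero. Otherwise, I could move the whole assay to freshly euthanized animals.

Only part of the mechanism is known. Clearance without working cilia requires breathing, and air moving at breathing speeds can push mucus along in culture. Faster exhalation might account for the outward direction, but nobody has demonstrated that in mice, so don't build your zero on it. A deeply anesthetized mouse still breathes.

Use your immotile line, and run every group immediately after euthanasia. Expect almost no clearance in that line, compared with as much as about 80% of normal while alive. Normal mice retain most of theirs. Hold each body at 37°C, deposit the suspension near the bifurcation, begin imaging within about 30 seconds, and compare the first five minutes' slopes of percent cleared. Don't subtract a live negative control instead. Breathing contributes little when cilia work, so you would be removing real ciliary transport.

Findings vary from lab to lab, so run normal and immotile mice both alive and euthanized with your beads. Unless the living immotile mice barely clear, make freshly euthanized immotile mice your negative control and freshly euthanized normal mice your positive control.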